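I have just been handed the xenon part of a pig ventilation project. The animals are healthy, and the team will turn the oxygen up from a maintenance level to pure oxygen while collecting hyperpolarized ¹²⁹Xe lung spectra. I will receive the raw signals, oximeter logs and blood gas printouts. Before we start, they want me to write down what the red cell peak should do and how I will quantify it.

My first instinct is to write "no change," since the oximeter will hardly budge. But that reasoning comes from human blood, where the shift climbs with saturation. Pigs go the other way, and full saturation does not seem to stop them. Their hemoglobin might be responsible, though that is unproven.

So the column I need is arterial oxygen pressure, sampled immediately before each spectrum. My working prediction is 208.8 ppm at 180 mmHg, minus 0.01 ppm for every additional mmHg up to about 390. That means roughly 2 ppm downward between 40% and pure oxygen. I will seed the fits from our averaged pig spectrum and regress the shifts on pressure.

How will I know the movement is real? The membrane peak should stay around 197 ppm while the red cell peak approaches it. A wandering gas reference would carry both along together, so I will tabulate their separation too.

I cannot lean hard on a slope with so little support. I will request intermediate levels, a return to baseline, 20 minutes per level, fixed inflation and no contrast until we finish. The resulting curve will cover healthy pigs only.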